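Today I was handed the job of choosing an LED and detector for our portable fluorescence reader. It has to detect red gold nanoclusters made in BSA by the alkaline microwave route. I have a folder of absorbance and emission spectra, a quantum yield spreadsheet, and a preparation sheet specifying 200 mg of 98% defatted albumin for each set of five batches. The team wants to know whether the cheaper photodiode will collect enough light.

My light budget scales with quantum yield, so I should settle the preparation first. Simply copying the spreadsheet value would tie the hardware to needlessly dim clusters.

Purity has the biggest influence, and 98% covers that. However, our albumin has lost its bound fatty acids, which help emission, perhaps by making the clusters' surroundings more rigid. For a recipe without additives, I would reorder ≥98% BSA that has not been defatted.

I can do somewhat better with our existing bottle. Six palmitic acid molecules per albumin should add roughly 25% to the yield. That means 6 × 200 × 256/66,400, or 4.6 mg per set, delivered as 62 µL of 15 mg/mL ethanolic stock per batch. It can go in immediately after synthesis.

I cannot assume every lot responds alike. I'll dose fresh portions with 0, 1, 2 and 6 equivalents, hold ethanol constant, and measure them at the same age. Then I'll size the detector from that yield, allowing for half the intensity to disappear within about a month of refrigeration.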